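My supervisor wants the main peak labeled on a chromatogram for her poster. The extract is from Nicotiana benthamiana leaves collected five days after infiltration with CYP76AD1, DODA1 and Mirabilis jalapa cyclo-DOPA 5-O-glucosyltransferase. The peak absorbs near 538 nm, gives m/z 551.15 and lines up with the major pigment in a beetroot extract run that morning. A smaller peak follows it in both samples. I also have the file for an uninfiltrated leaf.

Is there any reason to hesitate over betanin? There would be if the leaves had received only CYP76AD1 and DODA1. Sugar attachment then falls to the host, and the likely main product is gomphrenin I, probably through glucosylation of betanidin at position 6. It shares betanin's mass and absorbance, so that situation calls for retention times against both standards.

These leaves, though, were given a cyclo-DOPA 5-O-glucosyltransferase. The introduced pathway sets the sugar's position, and its product condenses with betalamic acid to give betanin. I expect essentially no gomphrenin I and have no reason to hold up the poster while isolating it from flowers.

The ordinary assignment will do. I will check that the peak is absent from the uninfiltrated leaf, overlay the beetroot trace and label the main peak betanin. The smaller, later peak should be isobetanin, which I can confirm from its mass and its alignment with the second beetroot peak. The caption will list all three genes and state that retention time, mass and absorbance support the assignment.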